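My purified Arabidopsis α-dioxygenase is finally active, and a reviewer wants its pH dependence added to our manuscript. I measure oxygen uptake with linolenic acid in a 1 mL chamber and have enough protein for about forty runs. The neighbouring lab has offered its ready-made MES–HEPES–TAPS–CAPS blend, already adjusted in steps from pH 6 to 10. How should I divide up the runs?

Spend most of them on individual 0.1 M buffers. Run triplicates in acetate at pH 6, Tris–HCl at 7, 8 and 9, and glycine–NaOH at 9 and 10. The duplicated pH exposes buffer effects.

Like phosphate, HEPES and some related sulfonates can suppress α-dioxygenases, and the blend's other ingredients are unvalidated. Inhibition that changes with pH would both lower and reshape your curve. The evidence is sparse, so use the remaining runs to test the blend at identical pH values, trusting it only if the unscaled rates agree throughout.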